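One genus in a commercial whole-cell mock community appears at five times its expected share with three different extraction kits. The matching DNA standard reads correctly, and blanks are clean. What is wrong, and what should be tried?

Most likely the excess is a property of that cell standard, and your kits are fine. The correct DNA standard largely clears PCR and analysis, clean blanks argue against reagent contamination, and three kits are unlikely to favour just one genus equally. ATCC's 20-strain cell mix, for example, can give about five times the expected Bacillus with methods that work well on other material.

Check the expected value first, since that takes minutes. Use the certificate for your cell lot, and convert cell percentages using 16S copy number for amplicons or genome size for shotgun reads. The cell and DNA products may be specified differently. Then remove the genus and rescale both observed and expected profiles to 100%. If the rest now fit, the problem is probably confined to that organism.

The cause is hard to pin down. Chains, clumps, dead cells and multiple genomes per cell can all make counts understate DNA, or the mixture may extract unevenly. Another possibility is growth after thawing or rehydration, particularly if the cells are viable and all three kits were fed from one vial. To check, prepare a fresh vial cold, mix thoroughly and extract immediately with one kit, alongside the old suspension and ideally a second lot, all in duplicate. If only the old suspension is high, blame that vial or its handling and use freshly prepared material. If the fresh vial is also high, send the supplier your results and ask for their sequencing data, since a replacement may behave the same way.

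If the rescaled profile instead shows tough Gram-positives low and Gram-negatives high, poor lysis may be shared by all three kits. That rarely explains a fivefold rise unless most other members are hard to break. Try one, three and five minutes on a bead beater with 0.1 mm beads, cooling between bursts, and look for rising yield, but don't tune lysis to match this label.

To compare the kits, run another supplier's inactivated cell standard through all three in duplicate. If its genera come within about threefold of expected, rank the kits on that. Report the first mock but leave it out of the ranking, since its other members may be skewed too. You can keep it as a consistency control against your own baseline, but don't correct real samples using this result.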